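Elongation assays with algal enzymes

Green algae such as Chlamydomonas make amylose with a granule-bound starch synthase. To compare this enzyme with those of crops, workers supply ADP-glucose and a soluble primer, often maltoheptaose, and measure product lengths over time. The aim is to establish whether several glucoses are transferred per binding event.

Test a primer of eight or more residues alongside maltotriose. Barley's enzyme looks distributive on short chains, accumulates seven-residue chains, and appears processive from eight, where activity roughly triples. Maltoheptaose alone can mislead because faster-reacting products imitate processivity.

Measure each length's subsaturating rate, k, and model distributive molar concentrations as dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Compare both reactions at equal glucose incorporation. Excess multiple additions, persisting as a fraction of products toward zero conversion, support processivity. Barley's threshold is only inferred, so choose the long primer from your own rates.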